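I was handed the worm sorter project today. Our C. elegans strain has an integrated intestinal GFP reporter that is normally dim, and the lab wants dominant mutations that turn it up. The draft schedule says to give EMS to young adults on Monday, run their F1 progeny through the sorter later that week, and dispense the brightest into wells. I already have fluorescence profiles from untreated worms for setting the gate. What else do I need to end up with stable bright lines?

The sorter sees the gut, but I need the mutation in the germline. EMS lesions may mispair only after several divisions, so dosing adults could give me bright mosaics with dim offspring. A tighter gate cannot fix that.

I'll feed synchronized L1s for about 20 hours at 20°C and dose them as L2s, leaving time for fixation in the parents' germ cells. Jackpots should be small, but I'll sort separate parental pools and count one line from each. A well only counts once I see bright F2s in it.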